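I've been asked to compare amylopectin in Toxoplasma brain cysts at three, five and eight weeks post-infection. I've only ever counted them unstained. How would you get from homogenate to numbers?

I'd use PAS staining and measure its red fluorescence per cyst. Enrich cysts on Percoll, cytospin onto charged slides, fix in 4% paraformaldehyde for 30 minutes and store in PBS at 4°C so all ages are stained together. Amylopectin is insoluble in water, and fixing and storing in methanol can dim the signal. Your earliest slides may wait five weeks, so check spares for fading over that time.

Give them 0.5% periodic acid for 5 minutes, rinse, then Schiff diluted 1:10 in tap water for 10 minutes in the dark. Wash for 10 minutes and outline the walls with fluorescein Dolichos lectin. Pilot spare slides first, including an amylase-digested control, and dilute the Schiff further if granules merge.

Take confocal stacks at 561 nm with fixed, unsaturated settings, or use widefield Texas Red for simpler whole-cyst comparisons. In Fiji, record size and background-subtracted mean intensity within each outline. Aim for 30 to 50 cysts from each of five mice per age, treating mice as your replicates.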